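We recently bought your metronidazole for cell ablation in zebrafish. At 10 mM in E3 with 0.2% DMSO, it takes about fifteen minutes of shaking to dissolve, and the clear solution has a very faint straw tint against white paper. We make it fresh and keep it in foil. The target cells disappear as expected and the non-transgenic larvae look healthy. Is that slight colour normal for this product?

Yes, a very faint straw tint is normal. Metronidazole is a white to pale yellow powder, and a clear 10 mM solution can look slightly yellow against white paper. With your target cells disappearing and the non-transgenic larvae staying healthy, there is no reason to change your preparation.

Fifteen minutes of shaking is also ordinary. At 10 mM you have about 1.71 mg per mL, which is comfortably below its solubility in water, but the crystals dissolve slowly and 0.2% DMSO does little to speed that up. If you'd like to save time, warm the E3 to around 30 to 37°C or use a magnetic stirrer, then let the solution return to 28°C before adding larvae. Check the bottom of the tube for remaining crystals, because undissolved material lowers the dose.

Making it fresh and keeping it in foil is the right routine, as metronidazole darkens with light exposure. Keep the dishes covered during treatment too, and replace the solution daily if you treat for more than 24 hours. Give the vehicle controls the same DMSO concentration and the same time in the dark, so that their conditions match. The powder should be kept tightly closed, dry and away from light, at the temperature on the label.

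The changes that would justify discarding a solution are a distinctly deeper yellow or brown colour, or cloudiness that persists after mixing. In that case, make it again with fresh E3, and if it recurs or ablation weakens, send us the lot number and a photograph. What you describe needs no further testing, so you can carry on using this bottle.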